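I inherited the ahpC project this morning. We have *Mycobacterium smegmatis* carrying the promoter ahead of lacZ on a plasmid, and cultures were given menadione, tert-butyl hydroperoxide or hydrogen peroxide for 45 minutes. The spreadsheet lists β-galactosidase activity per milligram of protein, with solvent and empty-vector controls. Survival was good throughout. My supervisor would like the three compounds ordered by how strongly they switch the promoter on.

My instinct is to divide treated by control, but the enzyme sat through the exposure too. If one compound inactivates more LacZ than another, my order will mix damage with induction. Living cells can contain dead enzyme, and dead enzyme still counts as protein, so none of these controls reassures me.

I need transcripts. I'll split three independent cultures per condition between RNA and extract, then run RT-qPCR for ahpC, lacZ and 16S rRNA, with no-RT controls for plasmid DNA. If 16S holds steady and amplification is close to doubling, fold induction is 2^(ΔCt control − ΔCt treated), where ΔCt is target Ct minus 16S Ct.

Can I keep the spreadsheet? Evidence on which doses harm LacZ is thin, so I'll test ours. I'll incubate untreated extract with each compound or solvent for 45 minutes, adding mercaptoethanol only at the assay. I'll also dose a constitutive fusion and watch for activity dropping relative to its mRNA. A loss beyond scatter in either test disqualifies that dose's enzyme readings.

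I'll show both readouts, and mRNA will decide the order.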